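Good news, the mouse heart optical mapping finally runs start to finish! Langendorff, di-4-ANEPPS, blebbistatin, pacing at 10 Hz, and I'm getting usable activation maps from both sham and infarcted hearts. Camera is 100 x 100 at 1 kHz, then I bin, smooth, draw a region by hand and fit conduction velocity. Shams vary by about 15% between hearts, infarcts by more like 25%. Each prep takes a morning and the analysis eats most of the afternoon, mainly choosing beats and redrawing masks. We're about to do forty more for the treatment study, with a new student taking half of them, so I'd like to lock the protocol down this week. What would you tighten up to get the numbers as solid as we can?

I'd put this week into scripting the analysis. Hand-picked beats and masks are where you and the student will most easily diverge, and where knowing the treatment can bias the result. Your 15% and 25% spreads are believable, so the prep itself sounds fine.

- Select beats by rule, for example by averaging ten consecutive captured beats after 30 seconds of pacing, aligned to the stimulus.
- Generate masks from a fixed signal-to-noise threshold, checking that it keeps the dim border zone. Define remote and border regions by anatomy, and exclude about 1 mm around the electrode.
- Fix the binning and filtering, starting with 3 x 3 pixels, and interpolate activation times at 50% of the upstroke. The wave crosses in only about ten frames, so subframe timing matters. Heavy binning or smoothing makes irregular fronts look straighter and faster, so identical settings may inflate velocity more in infarcts than in shams. Keep the unbinned files.
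- Fit local velocity vectors and report longitudinal and transverse speeds separately, rejecting collisions and breakthroughs. ElectroMap does much of this if you'd rather not code it.
- Hold the heart at 37 ± 0.5 °C, and standardize perfusion pressure, equilibration time, dye and blebbistatin doses, and electrode position. Pace at twice threshold and image a ruler daily.
- Randomize within operator so you each do half of every group, code the files, and write down exclusions and one primary endpoint now.

Run the script on your existing hearts at several bin sizes with minimal smoothing, and plot velocity against bin size for each group. If the gap changes, use the finest setting that noise allows. Plan the same check for the treatment effect, trusting it only if it persists toward finer bins.

Then have both of you independently process the same five or six hearts. I'd aim for agreement within about 5% before freezing the script. If automatic masks fail on scar, draw one per heart on the background image while blinded. The student should also get a few practice shams into your range before starting.

Finally, check the power. With 25% variation, twenty hearts per group gives about 80% power for a 22% difference, and four groups of ten only detect about 33%. Measure infarct size in every heart, since it may explain much of the remaining spread.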